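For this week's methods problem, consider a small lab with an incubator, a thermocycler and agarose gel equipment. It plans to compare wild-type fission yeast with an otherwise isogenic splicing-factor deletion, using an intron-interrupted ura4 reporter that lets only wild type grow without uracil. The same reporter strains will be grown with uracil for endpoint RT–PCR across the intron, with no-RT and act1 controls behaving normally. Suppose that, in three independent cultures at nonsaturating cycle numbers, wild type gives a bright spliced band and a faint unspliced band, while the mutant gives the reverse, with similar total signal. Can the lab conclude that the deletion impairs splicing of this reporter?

Your two bands report the relative abundance of templates with and without the intron, so the first concern is whether the longer one really comes from RNA. Genomic DNA would give a product of the same size, but your clean no-RT controls dispose of that. Poor RNA recovery or reverse transcription in the mutant would tend to weaken both bands, and it fits neither the normal act1 signal nor the similar total.

PCR can favor the shorter, spliced product, and a longer product binds more stain per molecule. Those biases prevent you from reading brightness as an exact percentage of splicing. However, both strains yield the same two amplicons under the same nonsaturating conditions, so neither bias should reverse the pattern between them. The reversal also appears in three independent cultures, which makes a chance difference between tubes implausible.

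Because you are measuring steady-state RNA, changes in synthesis or decay deserve a thought. Reduced transcription alone would lower the total signal. Stabilizing the unspliced transcript, for example through defective nonsense-mediated decay, could brighten the upper band, but would not by itself deplete the spliced RNA or abolish growth without uracil. A decay explanation would need a gain in precursor alongside a roughly matching loss of mature message, whereas impaired splicing predicts both directly. Nor is the pattern a consequence of uracil starvation, since you harvest RNA from supplemented cultures. The growth test separately indicates that the mutant makes too little functional Ura4, and the isogenic background ties the difference to the deletion.

So yes, the lab can conclude that the deletion impairs splicing of this reporter. That claim does not require the factor to act directly on this intron, and the risk of an artifact is small enough that you need no further experiment to make it.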